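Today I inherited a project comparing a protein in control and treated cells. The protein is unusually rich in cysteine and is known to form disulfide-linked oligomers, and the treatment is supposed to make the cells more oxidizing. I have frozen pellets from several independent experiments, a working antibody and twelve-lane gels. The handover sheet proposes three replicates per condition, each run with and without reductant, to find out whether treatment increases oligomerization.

That layout spends all twelve lanes on two conditions that might tell me nothing. If control subunits already have at least one link each, extra links cannot move more of them into the oligomer region. If reduction is complete, everything is monomer. Partial reduction should free lightly linked subunits first, so my first gel is better spent on intermediate doses than on replicates.

First, I'll lyse one control and one treated pellet without reductant, including 100 mM N-ethylmaleimide so that free thiols don't pair up during extraction.

Second, I'll divide each lysate among SDS buffers giving 0, 1, 4, 10 and 30% final β-mercaptoethanol. The top looks excessive, but I can't assume that 4%, about 0.57 M, finishes the job on a protein like this. Every tube gets the same protein concentration, the same time in buffer and ten minutes at 98°C, because an incomplete reaction is sensitive to all three.

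Third, I'll load control beside treated at each dose. The ladder takes lane one, and a reductant-free negative control goes after the 0% pair to buffer it against diffusion.

Fourth, I'll transfer everything, wells included, and compute oligomer/(monomer + dimer + oligomer) for each lane. A pair that is all oligomer or all monomer is uninformative. Monomer should rise as oligomer falls, and a believable treatment effect should point the same way across the informative doses.

Fifth, I'll choose the dose where the control plainly has both forms, lock it in and run the independent experiments. The 30% lanes can estimate expression only if their oligomers are really gone.

Support for this approach is thin, and these doses are a first guess that I'll have to revisit if the construct or extraction changes. Thorough thiol blocking might even give a measurable mixture at 0%, in which case I'll simply compare there. If I do need reductant, I'll call the outcome resistance to reduction and make no claim about the fraction assembled in living cells.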